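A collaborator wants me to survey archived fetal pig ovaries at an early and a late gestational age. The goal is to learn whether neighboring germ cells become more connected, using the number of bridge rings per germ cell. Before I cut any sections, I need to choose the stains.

Most people would reach for TEX14 alone. In mouse ovaries, though, it labels about half of RacGAP rings at E12.5 and 90% at E14.5, giving an increase that RacGAP does not. I don't know whether pigs share this pattern.

I will co-stain both proteins with VASA in a few ovaries per age, alongside those mouse controls. Neither count alone will establish changing connectivity, since RacGAP-only rings might be young bridges or midbodies. Unless TEX14 labels a high, similar share at both ages, I will report both counts per germ cell.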